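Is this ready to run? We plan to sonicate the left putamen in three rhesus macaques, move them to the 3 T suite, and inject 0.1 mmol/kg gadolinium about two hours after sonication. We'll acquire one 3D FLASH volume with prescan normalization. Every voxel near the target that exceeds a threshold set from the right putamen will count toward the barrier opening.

The transfer time shouldn't trouble you, as openings still show with injection at about 2.5 hours. Look instead at the rule that anything bright has leaked. A threshold knows how much signal a voxel holds, but not which compartment it comes from, and an injected marker lights up its supply route as well as its destination.

Your putamen is threaded with vessels that will still carry gadolinium. FLASH gives a flatter tissue background than MPRAGE, but leaves those vessels bright. They can enlarge your outline, or make a failed sonication look like a small success. The opposite side won't cancel them, because vessels aren't exact mirror images.

I'd change the sequence first, to T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE). Flowing blood fades during the echo train, whereas enhancing tissue keeps its signal. Use TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels, at a fixed delay after injection.

This preference rests on the physics of blood suppression, and results vary between labs. Keep FLASH alongside it for the first sessions, alternating their order, and trace doubtful spots in three planes. Adopt SPACE once you've seen that large vessels go dark and the right putamen is free of similar foci.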